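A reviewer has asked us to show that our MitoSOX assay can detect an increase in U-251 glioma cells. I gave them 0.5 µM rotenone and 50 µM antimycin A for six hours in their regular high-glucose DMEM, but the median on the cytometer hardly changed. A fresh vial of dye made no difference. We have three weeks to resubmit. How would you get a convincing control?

Glycolytic cancer cells can keep MitoSOX near baseline through hours of respiratory inhibition as long as they have glucose. Your dye may be fine, and more antimycin is unlikely to help. Combine the drugs with glucose withdrawal, which can yield a strong response although each is weak separately.

1. Prepare DMEM with and without glucose, keeping glutamine and cystine normal and using dialyzed serum.
2. After two warm PBS rinses, give each medium with either vehicle or inhibitors. The evidence is limited and inconsistent between labs, so you need all four groups.
3. Keep rotenone at 0.5 µM. Test antimycin at 100 µM and at 1–10 µM, favoring the lowest effective dose.
4. Treat for 4–6 hours, and sample earlier too, because SLC7A11-high cells can die quickly without glucose.
5. Load 5 µM MitoSOX for 30 minutes, keeping starved samples glucose-free. Wash and measure immediately with a compatible viability stain.

Show the reviewer live-cell medians from the shortest effective exposure. If time permits, add SOD2 overexpression to establish that the increase reflects superoxide.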